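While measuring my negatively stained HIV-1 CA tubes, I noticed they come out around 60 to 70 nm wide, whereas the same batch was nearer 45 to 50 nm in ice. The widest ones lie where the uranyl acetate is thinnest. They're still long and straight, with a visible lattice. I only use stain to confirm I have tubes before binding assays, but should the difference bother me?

No, that's ordinary flattening. Hollow tubes collapse as they dry, especially where the stain is too thin to support them. A fully flattened tube approaches half its circumference in width, so your 45 to 50 nm tubes could reach roughly 70 to 80 nm, and your measurements fit partial collapse.

Long, straight tubes with a visible lattice are just what you want, so carry on with the binding assays. Quote the value from ice if you report a diameter, and choose areas of deeper stain if you want rounder tubes for a figure.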